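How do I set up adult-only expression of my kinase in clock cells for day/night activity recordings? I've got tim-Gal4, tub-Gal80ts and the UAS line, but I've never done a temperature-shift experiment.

Raise the flies at 18°C, where Gal80ts blocks Gal4, then shift adults to 29°C to turn the kinase on. Build a stable stock carrying tim-Gal4 and tub-Gal80ts, checking their chromosomes first because you'll need a recombinant if they share one. Cross virgins from that stock to your UAS males.

For the first run, I'd do this:

- Keep the crosses at 18°C throughout, allowing about three weeks for adults to emerge.
- Include the driver/Gal80ts stock and each UAS line, each crossed to your background strain, and put them through the same shifts.
- Also cross the driver/Gal80ts stock to UAS-lacZ and UAS-luciferase, matching background and ideally insertion site. Even an unrelated protein driven by tim-Gal4 can shift day/night activity, which parental controls can't reveal. These crosses check whether that also happens with adult-only expression.
- Load 32 males per genotype, about three to five days old, on 5% sucrose and 2% agar.
- Allow a day to settle, then record three or four baseline days at 18°C in 12:12 LD.
- Shift to 29°C at lights-on and record for six days. Leave the first two out of the main analysis while protein builds up and behaviour adjusts.

Heat itself lengthens the siesta, delays the evening peak and increases night activity, so a before-and-after difference alone tells you little. Your evidence is a larger or different change in the experimental flies than in both parental controls and the unrelated protein crosses, tested as a genotype by temperature interaction with repeated measures on each fly.

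Check induction by head western or qPCR on siblings at both temperatures, with an uninduced parental control to reveal leak. If induction is weak, try 30°C or wait longer. If there's leak, a second copy of Gal80ts can help. Returning flies to 18°C tests reversibility, though recovery can take several days.

Put a temperature logger beside the monitors, since incubator lights can create a daily temperature cycle, and add a tray of water because tubes dry quickly at 29°C.

Should heat swamp the phenotype, drug-inducible GeneSwitch lets you stay at 25°C. It needs a different driver and vehicle-fed controls, and can leak, so I'd try your existing lines first.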